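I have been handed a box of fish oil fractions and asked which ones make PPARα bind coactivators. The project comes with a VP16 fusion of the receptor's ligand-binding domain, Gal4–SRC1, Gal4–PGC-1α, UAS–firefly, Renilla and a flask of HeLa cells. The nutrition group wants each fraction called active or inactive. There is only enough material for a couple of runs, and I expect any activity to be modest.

My main worry is wrongly calling something inactive. PPARα pairs with RXR, and none of these plasmids supplies it. I am tempted to say Gal4 makes that irrelevant, but the argument fails for FXR. In HeLa cells lacking extra RXR, its weaker agonists can seem not to recruit SRC1, and even a powerful one can miss PGC-1α. I do not know that this carries over to PPARα, so I will find out before spending the fractions.

Each 96-well transfection will get 50 ng reporter, 5 ng per fusion and 1 ng Renilla. I will compare no RXRα against a short series centered on 5 ng, using the unfused protein and filler vector to match DNA.

Both coactivators need vehicle, a strong reference agonist and a weak one, since the strong one alone could falsely reassure me. I will dose at 24 hours, read at 48, and divide firefly/Renilla by each mix's vehicle ratio, checking baselines as I go.

If RXR helps, I will screen at the lowest dependable dose. I also need empty VP16 plus RXR controls, especially as some fatty acids bind RXR itself.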